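Seeing yeast glow brighter after mating pheromone, a hurried cytometer user would report that the reporter's promoter had been activated. Yet pheromone can increase reporter protein whichever promoter drives it, for unknown reasons. Any treatment that boosts the machinery behind a readout can produce a convincing, dose-dependent change in the wrong quantity.

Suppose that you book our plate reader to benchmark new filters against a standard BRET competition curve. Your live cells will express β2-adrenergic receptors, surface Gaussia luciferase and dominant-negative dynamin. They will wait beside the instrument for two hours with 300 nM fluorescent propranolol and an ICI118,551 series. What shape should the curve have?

Like pheromone, your competitor acts on living cells, and surface receptor number scales your signal much as general protein accumulation scales the yeast's. The mechanisms need not match. For this pair at room temperature, expect a rise above tracer alone at low doses, followed by displacement. Additional receptors possibly reach the membrane, and you could blame good filters for the distortion.

Please don't rely on the dynamin construct, which only restrains endocytosis. Keep the plate on ice for the full two hours to obtain a normal curve. Add 5 µM native coelenterazine and measure the 530/480 nm ratio straight away. The reader can stay at 27 °C, and your benchmark IC50 should be near 10 nM.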